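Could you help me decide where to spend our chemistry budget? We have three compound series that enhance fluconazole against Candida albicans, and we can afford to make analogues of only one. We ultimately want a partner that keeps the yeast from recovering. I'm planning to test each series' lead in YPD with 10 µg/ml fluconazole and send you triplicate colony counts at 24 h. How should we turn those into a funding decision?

Collect two more days of counts before committing the money. Your present design could fund a series whose effect fades. It would score cyclosporin A and brefeldin A about equally as fluconazole partners, although cyclosporin cultures are multiplying by 72 h and brefeldin cultures remain suppressed.

Inoculate at roughly 10⁵ CFU/ml and add untreated and single-drug controls. At 0, 24, 48 and 72 h, plate washed cells from every culture on drug-free agar. Cover a wide range of dilutions, and include 100 µl undiluted so that you can detect 10 CFU/ml.

Build the decision table around the 72 h viable count, with each lead's dose beside it, because the order applies to those doses. Add net kill, which is the starting log₁₀ count minus the final log₁₀ count, and mark reductions of three logs or more as fungicidal. For blank plates, use the detection limit and give the kill as a minimum. Keep 24 h killing in another column.

Fund the series whose lead leaves the fewest survivors at 72 h. If several are undetectable, they are tied, so choose among them on ease of synthesis.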